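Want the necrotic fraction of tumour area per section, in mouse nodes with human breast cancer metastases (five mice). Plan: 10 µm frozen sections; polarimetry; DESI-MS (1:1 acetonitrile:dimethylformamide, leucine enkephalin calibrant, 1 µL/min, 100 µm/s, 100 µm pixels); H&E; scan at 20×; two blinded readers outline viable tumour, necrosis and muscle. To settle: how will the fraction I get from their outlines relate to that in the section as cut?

Let's follow one pixel through the spray, since the H&E can only report what survives it. At 100 µm/s we spend one second per pixel and deliver about 17 nL of solvent onto 0.1 nL of tissue. That is roughly 170 tissue volumes, which sounds like enough to erode the section or spoil its staining. But the solvent arrives gradually, spreads over a wider spot, and continually leaves as droplets and vapour. Even if a 25 mm² scan takes about 40 minutes, each location is wet for only seconds per pass.

What can we exhaust in that time? We can deplete soluble lipids and small metabolites, but acetonitrile:dimethylformamide is a morphology-preserving DESI solvent that leaves the bulk protein and chromatin in place. Those are what eosin and haematoxylin bind. Routine H&E itself exposes the section to alcohols and xylene for minutes, removing much of the same lipid. We therefore keep intact nuclei in viable tumour, fragmented nuclei and eosinophilic ghosts in necrosis, and fibre structure in muscle. The trace of calibrant and the optical polarimetry should change none of this.

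Could we selectively lose friable necrotic material? If the true fraction were 30%, losing a tenth of the necrotic area and leaving the holes uncounted would give 27/97, or about 28%. Even that small shift needs conspicuous tissue loss, which is unlikely with this solvent on an adherent section. For comparison, moving the boundary of a 1 mm necrotic focus by 25 µm all round changes its area by about a tenth, so ordinary outlining judgement probably matters more.

We should expect the outlined fraction to match that in the section as cut, within reader uncertainty of roughly a few percentage points, with no appreciable bias from DESI. We can proceed as planned, dividing necrotic area by necrotic plus viable tumour area and excluding muscle.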